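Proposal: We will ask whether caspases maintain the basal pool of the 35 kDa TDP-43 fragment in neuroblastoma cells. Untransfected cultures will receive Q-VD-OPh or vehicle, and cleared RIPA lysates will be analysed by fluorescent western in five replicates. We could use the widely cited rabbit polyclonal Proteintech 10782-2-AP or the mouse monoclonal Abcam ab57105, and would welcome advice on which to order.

Review: The endpoint is a minor form of a molecule, while a reagent's reputation usually rests on the major one. If the minor form escapes recognition, so do changes in it. Enzyme-based counts of RNA–DNA hybrids run low in this way, because one class resists digestion, probably through stable folding of the neighbouring DNA strand.

Here the vulnerable form is the basal fragment. The polyclonal can miss it while showing full-length TDP-43, although its immunogen overlaps both. Why is unknown. It can hide a drop of over half after GSK3 inhibition, and might equally lead the authors to dismiss caspases.

I recommend ab57105, at 1:1,000 overnight at 4°C on PVDF. This preference isn't borne out in every lab, so the proposal should include a pilot confirming a vehicle band that would stay measurable after more than halving, and that weakens with TDP-43 knockdown. The authors should then report the fragment against both loading control and full-length protein.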